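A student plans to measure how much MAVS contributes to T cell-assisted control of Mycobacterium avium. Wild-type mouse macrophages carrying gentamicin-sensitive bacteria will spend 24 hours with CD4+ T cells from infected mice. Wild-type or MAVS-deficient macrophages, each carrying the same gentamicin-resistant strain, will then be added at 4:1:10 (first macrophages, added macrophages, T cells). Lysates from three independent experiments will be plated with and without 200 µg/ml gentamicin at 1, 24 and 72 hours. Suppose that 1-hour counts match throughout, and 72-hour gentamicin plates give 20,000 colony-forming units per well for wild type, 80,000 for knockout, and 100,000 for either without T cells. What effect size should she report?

The direct reading is that T cells reduce the bacterial count in wild-type macrophages from 100,000 to 20,000, an 80% reduction, but in knockout macrophages only to 80,000, a 20% reduction. The gentamicin plates count just the strain carried by the added macrophages, so these are the right numbers to compare.

Could the resistance marker distort this by changing intracellular survival? Both genotypes carry the same marked strain, as do their controls without T cells, so any general fitness cost is shared and cancels in the ratios. To create this difference, the marker would have to act specifically when both MAVS and T cells are present, and nothing suggests that it does. The matching 1-hour counts also exclude unequal loading, and the matching counts without T cells show that the two genotypes otherwise support the bacteria equally.

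The direct reading therefore holds. She should report that **MAVS-deficient macrophages carry fourfold more bacteria at 72 hours in the presence of T cells, a difference of 0.60 log10**. T cells give a fivefold reduction in wild type against 1.25-fold in the knockout. Expressed as colony-forming units, losing MAVS removes 60,000 of the 80,000 reduction, or 75% of the T cell-dependent control. She should calculate the confidence interval from the log ratios in her three independent experiments.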